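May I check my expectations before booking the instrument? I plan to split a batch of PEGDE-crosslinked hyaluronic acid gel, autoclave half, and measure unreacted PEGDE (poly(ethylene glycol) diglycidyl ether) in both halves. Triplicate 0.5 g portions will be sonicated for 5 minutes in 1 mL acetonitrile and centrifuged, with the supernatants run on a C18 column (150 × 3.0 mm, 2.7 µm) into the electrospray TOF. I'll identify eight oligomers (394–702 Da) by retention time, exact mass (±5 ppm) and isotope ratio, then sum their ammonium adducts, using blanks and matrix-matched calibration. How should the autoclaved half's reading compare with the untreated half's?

Let's follow the PEGDE from the gel to the final number. After crosslinking, we have molecules attached at both ends, attached at one end, hydrolysed, or still free with both epoxides intact. We count only the last group. In the autoclave, hot water opens epoxides to diols, and some may react with the hyaluronic acid. Both routes remove our analyte. Heat also cuts the polysaccharide, but that cannot regenerate a diepoxide from ether crosslinks.

Next we add acetonitrile, which collapses the gel and could trap some PEGDE in the pellet. If the softer, autoclaved gel releases it more readily, could that hide the loss? These small oligomers dissolve well in the resulting mixture of roughly two parts acetonitrile to one part water, and they have little affinity for hyaluronic acid, so they should largely follow the liquid. To conceal even a halving, recovery would have to double after autoclaving, which is unlikely.

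At the instrument, we might worry that hydrolysis products get counted as PEGDE. However, opening one or both rings adds 18.011 or 36.021 Da, while the oligomers are spaced by 44.026 Da, so the series do not coincide. Water loss in the source could recreate the parent formula, but ammonium adducts generally shed ammonia first, and each diol should elute before its parent on C18. A false signal would have to match both retention time and exact mass, so appreciable inflation is improbable. Summing the eight oligomers then leaves us with a fair measure of intact diepoxide in that mass range.

We should therefore expect the autoclaved half to read lower, probably substantially so, because free PEGDE has really been consumed. The size of the drop depends on pH, temperature and cycle length. If it falls below your quantification limit, report it as less than that limit. You can book the instrument as planned.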